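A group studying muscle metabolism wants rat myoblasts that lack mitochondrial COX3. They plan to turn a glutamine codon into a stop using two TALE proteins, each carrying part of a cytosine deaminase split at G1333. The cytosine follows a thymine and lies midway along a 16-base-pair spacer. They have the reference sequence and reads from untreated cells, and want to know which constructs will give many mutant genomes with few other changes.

Start from what makes an edited read. The TALEs bind, the halves reassemble, and a cytosine is deaminated. The attachment of the halves probably sets how the enzyme faces the helix, so the two arrangements favour different strands, and an arbitrary choice can waste a good site.

The direction is empirical: editing favours the strand recognized by the TALE carrying G1333-N. A glutamine stop alters the coding strand, which for COX3 is the light strand. It follows that G1333-N belongs on the light-strand TALE and G1333-C on the heavy-strand TALE, opposite the cytosine.

This rule rests on one mouse cell line and few light-strand targets. Build the reciprocal too, and sequence sorted myoblasts after a week.

Changes elsewhere come from background plus stray deamination, which grows with editor abundance. Therefore calculate the mean non-target C-to-T frequency across mtDNA in treated cells, divided by that in untreated cells. If this is well above one, reduce expression with a 3′ hammerhead ribozyme, T2A linkage or both. Together they can reach about background, but recheck target editing, which may also fall.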